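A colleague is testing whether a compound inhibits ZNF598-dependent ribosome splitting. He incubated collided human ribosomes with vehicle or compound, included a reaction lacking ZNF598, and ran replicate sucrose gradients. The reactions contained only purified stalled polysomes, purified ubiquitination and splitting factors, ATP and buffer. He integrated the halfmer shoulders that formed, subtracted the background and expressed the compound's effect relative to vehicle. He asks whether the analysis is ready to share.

His readout is appropriate. Halfmers are mRNAs carrying an extra 40S subunit alongside complete ribosomes, and they become misleading when something besides splitting supplies them. That happens in anisomycin-treated cells, which form halfmers even without ZNF598, possibly because initiation complexes wait in 5′ untranslated regions. In such cells, one scores the shift from polysomes into 60S and 80S instead.

Here, the reactions contain only purified polysomes and the machinery that splits them. There are no initiation factors to load new small subunits, and there is no cellular response to a drug. A newly formed halfmer therefore reflects a ribosome that has lost its 60S subunit. He can proceed with the ordinary product assay.

1. He should subtract the buffer baseline from every trace and use the same shoulder boundaries throughout, so that integration choices do not create differences.
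2. He should divide halfmer area by total ribosomal absorbance to obtain a fraction, H. This corrects for unequal loading.
3. He should subtract H for the reaction lacking ZNF598 from the vehicle and compound values. That accounts for shoulders present in the starting material and for any breakdown during handling.
4. He should calculate percentage inhibition as 100 × (1 − corrected Hcompound/corrected Hvehicle). Complete inhibition brings the corrected signal to zero.
5. He should repeat the calculation for each independent reaction set and report the mean and spread.

The usual conditions for an enzyme assay apply. The vehicle signal should stand well above background, solvent concentrations should match, and the reaction should be sampled while product is still accumulating. Because the mixture contains several enzymes, the result shows inhibition of the pathway, and assigning it to ZNF598 itself would take a direct assay.

His analysis already follows this approach, so he can share it with halfmer formation as the measure of splitting.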